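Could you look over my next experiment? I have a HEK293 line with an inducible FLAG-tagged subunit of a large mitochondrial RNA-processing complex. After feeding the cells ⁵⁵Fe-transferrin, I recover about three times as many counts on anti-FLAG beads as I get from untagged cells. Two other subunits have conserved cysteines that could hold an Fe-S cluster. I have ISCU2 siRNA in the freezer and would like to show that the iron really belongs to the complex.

Most people would knock down ISCU2 and look for fewer counts. With a particle this large, the counts may well rise even if the cluster is real. Cells lacking a core assembly factor act iron-starved, import more iron and accumulate it in mitochondria, where it probably forms aggregates that come down with the beads. At your signal level, a tripled background would hide complete cluster loss. Subtracting a control with the same knockdown is not a validated fix, and a positive-control pull-down could be contaminated too.

Deplete the cluster-ligating subunits instead, which can remove the signal without changing cellular iron.

1. Keep your bait, provided it does not ligate the cluster. Measure background with an unrelated, mitochondria-targeted FLAG protein.
2. Knock down both candidate subunits so that every suspected cluster is covered, alongside a non-targeting siRNA. Transfect on days zero and three, label from day three, induce the bait on day four and harvest on day six.
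3. Count total lysate ⁵⁵Fe per milligram of protein. Continue only if it is similar across conditions.
4. Divide bead counts by input protein. Specific binding should exceed the FLAG control and fall toward it after depletion.
5. Blot for the bait and its partners, since a complex that falls apart also loses counts.
6. Complement with RNAi-resistant wild-type or cysteine-substituted subunits, and measure function and assembly. A mutant's failure means something only if it is expressed and the wild type rescues.

This can support specific iron binding and a requirement for the cysteines. Naming the cluster type will take a structure or spectroscopy.

The evidence for the bead artifact and this alternative is thin, and labs have had mixed results. Check your own system with a pilot that measures lysate iron and control-bead counts under ISCU2 knockdown before you rely on that siRNA.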